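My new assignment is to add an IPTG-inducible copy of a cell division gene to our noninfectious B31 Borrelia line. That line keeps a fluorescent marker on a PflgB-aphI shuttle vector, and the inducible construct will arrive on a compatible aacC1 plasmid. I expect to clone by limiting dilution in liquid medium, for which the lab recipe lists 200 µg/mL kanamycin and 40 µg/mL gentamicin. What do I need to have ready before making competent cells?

Above all, I need a gentamicin dose that stops this particular line. B31 with that kanamycin vector grows in sparse liquid culture at 40 µg/mL, probably because of the cassette. It takes about 80 to stop it, four times or so what strains with unrelated markers take. If I just follow the recipe, a yellow well won't tell me that the inducible construct went in.

I'll thaw the line, its unmarked ancestor and an aacC1 strain, and give each a doubling series from 10 to 320 µg/mL. I must use the same density, medium and incubation time as for cloning. After at least four days I'll look for motile cells under dark field, then check the color several days later.

If 40 holds the line back, the recipe stands. If it doesn't, I'll try the lowest inhibitory dose of 80 or above, and twice the inhibitory minimum might give useful headroom. Kanamycin stays at 200. I'll budget for a no-DNA plate and PCR on every candidate, and set up the titration first.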